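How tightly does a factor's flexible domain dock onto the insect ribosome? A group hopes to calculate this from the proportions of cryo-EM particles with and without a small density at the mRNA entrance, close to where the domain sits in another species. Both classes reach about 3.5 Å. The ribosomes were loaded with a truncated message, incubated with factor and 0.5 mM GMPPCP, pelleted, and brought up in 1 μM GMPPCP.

Particle counts describe docking only if the density is the domain, so consider what else could produce it.

During incubation, truncation leaves the entrance's basic residues and stacking surfaces open to abundant GMPPCP. After pelleting, a final volume V includes a volume fV of the old solution, which contributes fV × C_assembly of nucleotide. Dividing by V and adding the fresh buffer gives, for small f,

C ≈ C_buffer + f × C_assembly.

An illustrative f of 0.02 yields 11 μM. Equilibrium occupancy would be C/(C + Kd), but Kd is unknown, and slow release could keep occupancy higher. The nominal dilution therefore cannot eliminate GMPPCP.

The map records ordered matter, so size separates the candidates: roughly 0.5 kDa for the nucleotide against 8 kDa for 70 residues. Compare the density with a known nucleotide in the map. If it is domain-sized or attached to a chain, test protein or RNA. If it is isolated and nucleotide-sized, fit GMPPCP first and validate against the unused half-map.

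If that fit holds, report a probable assembly artifact and calculate no docking constant. Retention of this kind remains tentative, and withholding GMPPCP tests it directly.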